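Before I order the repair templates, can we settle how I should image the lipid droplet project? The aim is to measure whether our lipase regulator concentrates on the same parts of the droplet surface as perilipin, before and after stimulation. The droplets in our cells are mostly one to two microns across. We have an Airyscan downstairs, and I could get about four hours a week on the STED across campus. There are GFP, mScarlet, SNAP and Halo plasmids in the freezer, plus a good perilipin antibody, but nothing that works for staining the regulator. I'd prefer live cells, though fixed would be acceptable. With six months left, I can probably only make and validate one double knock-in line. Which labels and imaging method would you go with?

I'd tag the regulator with GFP and perilipin with Halo, and image live on the Airyscan. Its roughly 140 nm resolution should distinguish broad patches on droplets 3 to 6 microns around, and you can follow the same cells through stimulation.

The regulator is probably the scarcer protein. Halo labels only some molecules and STED samples fewer per spot, so a scarce protein can break into chance dots that pull correlation towards zero.

1. Test both tag orientations by low-level transient expression before ordering, since tags can disturb droplet targeting. GFP won't win in every system, so compare it with Halo on the regulator in your dimmest cells, and swap the tags if Halo gives cleaner profiles.
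2. Validate the line by junction sequencing, blotting and comparing stimulated lipolysis with parental cells. Check perilipin localisation against your antibody.
3. Label Halo with 100 to 200 nM JF646 or JFX650 ligand for 30 minutes, then wash. Include untagged cells to check for dye accumulating in droplets.
4. Image droplet equators at 37 °C, switching channels by line so that movement doesn't create offsets.
5. Correlate the two intensity profiles around each droplet against rotated profiles as a chance baseline, using three independent experiments with vehicle controls. Report regulator intensity too, since recruitment alone can raise the correlation.

Save the STED for sharper perilipin outlines, recording GFP confocally, which limits that correlation to confocal resolution. The same line works fixed, using your perilipin antibody with an Alexa Fluor 594 secondary. Use formaldehyde and mild saponin, because methanol damages droplets.

I'd choose SNAP over GFP only if live imaging below 100 nm is essential and the regulator is abundant, as it often labels less densely than Halo and adds optimisation to a tight schedule.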